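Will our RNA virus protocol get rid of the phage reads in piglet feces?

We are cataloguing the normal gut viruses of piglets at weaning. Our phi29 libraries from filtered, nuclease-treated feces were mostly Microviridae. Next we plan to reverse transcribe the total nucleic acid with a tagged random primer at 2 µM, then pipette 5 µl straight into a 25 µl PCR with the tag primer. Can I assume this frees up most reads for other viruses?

People commonly drop phi29 and count on the missing second-strand step to exclude DNA phages, but that overlooks what is in the tube. Reverse transcriptase copies DNA too, and single-stranded Microviridae genomes can accept primers while double-stranded genomes stay closed. Leftover tagged primer can then supply the second tag in the PCR.

Work out your maximum carryover as primer concentration times transferred volume, divided by PCR volume. You get 2 × 5 / 25 = 0.4 µM, a normal working concentration. Your protocol, a form of SISPA, could therefore return as much Microviridae as phi29 did. That would not prove they dominate in the animal, because both preparations may favor them.

This expectation rests on limited evidence from human stool, the mechanism is untested, and labs differ, so pilot it in piglets. Split a few extracts between both workflows, add known single- and double-stranded spike-ins, and compare within each animal. Include RNA virus references when mapping, and set your sequencing depth from the fraction that remains after removing Microviridae.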